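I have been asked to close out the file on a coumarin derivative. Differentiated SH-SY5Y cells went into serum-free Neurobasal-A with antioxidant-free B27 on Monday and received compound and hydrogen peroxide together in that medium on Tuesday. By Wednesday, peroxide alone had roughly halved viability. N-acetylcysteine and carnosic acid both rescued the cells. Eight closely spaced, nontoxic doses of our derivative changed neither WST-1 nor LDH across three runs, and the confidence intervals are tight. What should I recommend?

I will recommend recording the negative and dropping the derivative from this screen. I would hesitate if treatment had been in DMEM with 1% serum, which can conceal a protectant even while N-acetylcysteine works. That would call for a repeat with cells moved a day ahead into Neurobasal-A with antioxidant-free B27. But these cells had been in exactly that since Monday, and carnosic acid, whose effect depends on medium, rescued them. The ordinary reading stands. My entry will say that no protection against peroxide was detected in these cells, with the medium, doses and injury level listed.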